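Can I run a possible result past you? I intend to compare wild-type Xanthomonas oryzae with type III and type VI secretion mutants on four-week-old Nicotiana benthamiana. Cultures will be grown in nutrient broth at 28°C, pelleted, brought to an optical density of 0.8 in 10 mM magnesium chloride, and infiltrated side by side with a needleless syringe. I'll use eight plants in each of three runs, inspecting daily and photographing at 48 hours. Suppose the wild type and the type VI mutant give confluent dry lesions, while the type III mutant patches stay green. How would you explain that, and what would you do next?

Let's begin with what a dry patch tells us: the leaf cells have died and collapsed. Could the magnesium chloride or the syringe do that? A 10 mM solution is normally well tolerated, and syringe damage usually leaves a small ring. Our type III mutant also receives the same buffer and handling on the same leaf. If those caused confluent death, its patch would die too. The same comparison argues against nonspecific injury from the heavy inoculum.

We should also ask whether the green patch simply received fewer live bacteria, since optical density counts dead cells too. At an optical density of 0.8 we are probably well above the threshold for collapse, so the mutant would need a large viability deficit in all three runs. That is unlikely, because type III secretion is dispensable in broth.

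Finally, cell death could mean either disease or defence. This rice pathogen does not normally cause disease in N. benthamiana, and rapid, dry collapse confined to the infiltrated area fits immune recognition.

Our best explanation is therefore a nonhost hypersensitive response to type III-delivered effectors, with type VI secretion dispensable for visible death at this dose. Next we would complement the type III mutant to restore the lesion, measuring ion leakage and bacterial counts over time. The leading candidate is XopQ, which this plant recognizes through Roq1, so we would then test a xopQ mutant and roq1 or eds1 plants. Loss or weakening of the response would identify the recognition pathway.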